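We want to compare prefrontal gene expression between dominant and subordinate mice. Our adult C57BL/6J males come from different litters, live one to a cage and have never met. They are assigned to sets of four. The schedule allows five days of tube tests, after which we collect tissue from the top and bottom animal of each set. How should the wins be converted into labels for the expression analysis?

A tube win reflects an existing relationship plus chance. Strangers have no relationship, and brief contests probably build little, so expect reversals all week. Mislabeled animals then dilute expression differences.

Relationships must therefore come first. Stage resident-intruder encounters for every pair, 30 to 60 minutes in each male's cage. Since rank is relative, divide each male's defensive time by the pair's total. Higher shares predict lower rank, unlike attacks or matched weights. Then tube-test for at least seven days. Laboratories report mixed results, so confirm four unchanged round robins before collecting tissue.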